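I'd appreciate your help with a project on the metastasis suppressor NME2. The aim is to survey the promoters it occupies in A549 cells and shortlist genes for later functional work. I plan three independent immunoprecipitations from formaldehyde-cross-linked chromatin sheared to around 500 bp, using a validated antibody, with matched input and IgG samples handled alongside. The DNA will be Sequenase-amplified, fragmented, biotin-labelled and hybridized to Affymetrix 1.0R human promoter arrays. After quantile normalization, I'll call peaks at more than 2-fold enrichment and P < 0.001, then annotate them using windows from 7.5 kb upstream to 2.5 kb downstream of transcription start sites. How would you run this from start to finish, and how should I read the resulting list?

Let's start with what makes a peak: neighbouring probes report more DNA in the immunoprecipitate than in input. With 500 bp fragments and probes roughly every 35 bp, a real site should lift a run of probes, and our annotation window matches what the array tiles.

Could we get that without NME2? Open chromatin can precipitate nonspecifically, and amplification favours some sequences. To mislead us, the bias must exceed twofold reproducibly while sparing the matched input and IgG. That may happen at a few very active promoters, but is unlikely to dominate. We might also wonder about the closely related NME1. With a validated antibody, cross-reaction is a small concern, although the two proteins form mixed hexamers and may truly share sites.

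So we can run this as planned. We cross-link in 1% formaldehyde for about ten minutes, quench with glycine, shear, check fragment size and reserve input. We then immunoprecipitate, wash, reverse the cross-links and purify. After Sequenase priming, we use minimal, matched PCR cycles with dUTP, checking that enrichment at an expected target such as MYC survives amplification. We fragment with UDG and APE1, biotin-label with terminal transferase, hybridize and scan. After inspecting array quality, we quantile-normalize and apply our thresholds with a sliding-window method, keeping regions supported across replicates and absent from IgG. Swapping immunoprecipitate and input gives a rough false discovery rate, which P < 0.001 alone doesn't supply. We annotate on the matching genome build, keeping both genes at divergent promoters.

We read the list as candidate promoters occupied by NME2 in A549 cells, directly or through partners. Occupancy alone doesn't establish regulation, and untiled regions remain unexamined. We confirm a range of peaks by qPCR on fresh, unamplified ChIP material, then shortlist genes that lose the signal and change expression after NME2 depletion, favouring those involved in adhesion, migration and invasion.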